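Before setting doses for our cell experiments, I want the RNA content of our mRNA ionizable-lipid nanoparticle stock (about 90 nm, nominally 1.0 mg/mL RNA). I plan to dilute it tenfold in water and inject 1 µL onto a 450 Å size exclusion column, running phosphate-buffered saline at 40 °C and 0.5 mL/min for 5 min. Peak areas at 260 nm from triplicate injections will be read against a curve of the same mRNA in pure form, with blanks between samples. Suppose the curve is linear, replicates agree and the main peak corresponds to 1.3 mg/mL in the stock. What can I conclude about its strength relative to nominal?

You cannot conclude that the stock is 30% over strength, because this method probably overestimates its RNA. Neither water nor PBS dissolves the nanoparticles, so the main peak is largely intact particles eluting near the void volume. At 90 nm they scatter appreciably at 260 nm, adding signal that the pure mRNA standards lack. That could plausibly explain the whole excess, and linearity, agreeing replicates and clean blanks would not reveal it. Apparent absorbance at 320–350 nm, where RNA does not absorb, would confirm scattering. Before setting doses, disrupt the particles with detergent and remeasure using a compatible denaturing mobile phase, or use RiboGreen with Triton X-100, treating the standards identically.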